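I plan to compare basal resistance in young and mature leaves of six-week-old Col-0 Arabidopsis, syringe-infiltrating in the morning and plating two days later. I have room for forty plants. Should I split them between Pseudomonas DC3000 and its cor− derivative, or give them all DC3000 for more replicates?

Your measuring agent acts on what it measures. Such an agent can shift every sample, and replication only repeats the shift. A genetic line used to label fly neurons can apparently shorten their branches, possibly through toxicity, however many brains are examined. Your label, so to speak, is DC3000, whose coronatine probably dampens salicylic acid defences inside the leaf. You could get a very precise, misleading tie.

So split them. The two ages can support equal wild-type growth while the coronatine-deficient cor− strain grows more in young leaves. Labs differ on this, so check it in your plants. Infiltrate each strain at OD600 0.0002, confirm matching day-zero counts, and take eight samples per age and strain at 48 hours. Make cor− your primary comparison, and run three independent experiments.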